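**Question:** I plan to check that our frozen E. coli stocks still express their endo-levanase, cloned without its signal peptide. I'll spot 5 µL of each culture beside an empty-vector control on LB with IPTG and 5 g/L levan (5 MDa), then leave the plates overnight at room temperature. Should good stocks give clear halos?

**Best answer:** You're relying on a signal that needs more than the event you care about, and such signals drop real positives. In NMR contact mapping, part of a sugar can touch a protein yet go unreported, because its spectral line must also stay sharp.

Your extra condition is probably digestion of the longer levan fragments, so insisting on transparency could make you discard good stocks. In fact, expressing E. coli can produce a wide halo that is cloudier than the surrounding agar. Concentrated purified enzyme gives a clear centre, but even that has a turbid border.

Expect cloudiness, and provisionally accept either change. To confirm, melt plugs at 100°C and run 0.5 µL on silica thin-layer chromatography, looking for an oligosaccharide ladder that distant and empty-vector plugs lack.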